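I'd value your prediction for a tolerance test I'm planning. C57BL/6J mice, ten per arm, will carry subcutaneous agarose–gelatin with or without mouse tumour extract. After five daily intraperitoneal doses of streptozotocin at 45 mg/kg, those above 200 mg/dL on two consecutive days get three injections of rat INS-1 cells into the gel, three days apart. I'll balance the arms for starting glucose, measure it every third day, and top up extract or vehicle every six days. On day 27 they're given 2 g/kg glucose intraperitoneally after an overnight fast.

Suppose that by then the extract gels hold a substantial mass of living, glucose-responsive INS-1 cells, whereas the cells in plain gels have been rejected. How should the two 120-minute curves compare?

I'll start with where each mouse gets its insulin. Five low doses of streptozotocin destroy much of the beta-cell mass, so mice that rejected their grafts depend on a damaged pancreas. The extract mice also have a substantial glucose-responsive graft. Rat insulin works on mouse receptors, and although passage through gel and subcutaneous tissue may delay it, it should act well within two hours.

Could surviving or recovering mouse beta cells supply control that I'd wrongly credit to the graft? Some will survive this regimen, but both arms have confirmed diabetes and matched starting glucose. To erase the difference, controls would need to recover almost completely within about four weeks, which is unlikely. To create it, the extract would need to restore the pancreas selectively. Lower glucose may help the remaining islets a little, but that would itself follow from a working graft.

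I also wonder about the overnight fast. INS-1 cells are insulinoma cells and keep releasing some insulin at low glucose, so a large graft could cause hypoglycaemia. That would lower the starting point without reversing the comparison, though I'd check glucose during the fast and shorten it in both arms if fed readings were already drifting low.

I expect the extract curve to lie clearly below the plain-gel curve, with a smaller total area. As rough estimates, extract mice should start at normal or low glucose, peak around 200–350 mg/dL at 15–30 minutes and approach baseline by 120 minutes. Plain-gel mice should start higher, although fasting will narrow the gap, climb to around 450–600 mg/dL at 30–60 minutes and remain well above baseline at the end.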